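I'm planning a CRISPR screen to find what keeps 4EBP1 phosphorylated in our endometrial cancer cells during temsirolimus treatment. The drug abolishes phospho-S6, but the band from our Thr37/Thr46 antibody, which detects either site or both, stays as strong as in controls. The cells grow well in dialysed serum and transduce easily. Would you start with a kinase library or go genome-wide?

First establish that there is resistance to explain. Molecules dropping from two phosphates to one still bind your antibody, so that steady band could conceal a response.

Grow SILAC cultures with light vehicle and heavy temsirolimus. Mix equal protein, digest, and pull down the peptide spanning both sites with the same antibody. Measure heavy/light by mass spectrometry separately for the single and double forms, dividing each by heavy/light for an unmodified 4EBP1 peptide captured separately.

If double falls while single rises, rethink the screen's premise. If both hold steady, start with kinases.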